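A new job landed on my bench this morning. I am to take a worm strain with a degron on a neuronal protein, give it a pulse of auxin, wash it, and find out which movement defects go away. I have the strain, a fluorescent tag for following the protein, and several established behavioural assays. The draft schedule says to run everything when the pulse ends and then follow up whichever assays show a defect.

That schedule assumes the worms are at their worst when the auxin comes off. But movement is several steps removed from this protein, and each behaviour may hold up for a different number of hours without it. Meanwhile, the protein could take days to return. I might drop an assay just before it starts to show something.

So my first task is an onset curve for every assay under unbroken exposure, from about 1 to 24 hours. I will offset the start times to equalise ages at testing, and stick to one life stage, because the order of failure can change with stage.

Next I will pick the briefest pulse that gives the defect we care about and follow fluorescence afterwards. The duration that counts runs from the protein's fall until its return. If that is longer than an assay's delay, the behaviour may worsen on clean plates while others improve.

Every assay therefore stays in at removal, 24 hours and 48 hours, with same-age controls. I will also check untreated worms with and without TIR1 for leakiness. A lingering defect will not prove permanent harm while protein remains low.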